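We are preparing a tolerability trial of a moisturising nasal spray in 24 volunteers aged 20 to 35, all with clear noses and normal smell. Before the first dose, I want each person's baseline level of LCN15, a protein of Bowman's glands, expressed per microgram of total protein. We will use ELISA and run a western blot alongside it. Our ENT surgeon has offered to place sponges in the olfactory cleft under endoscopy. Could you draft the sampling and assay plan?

Collect the baseline by a small head-down saline lavage. In volunteers like yours, it gives roughly ten times more LCN15 per unit total protein than a cleft sponge.

Your surgeon's offer is attractive because the placement is exact and sponge fluid holds about sixteen times more total protein. Neither fact tells you how much olfactory secretion you have collected. At a protein loading where most lavages give a clear LCN15 band, sponge fluid usually gives none.

1. Warm the saline to 37 °C.
2. Position the volunteer face down, with knees bent and forehead on the floor.
3. Put 1 mL into one nostril and leave it for 1 minute.
4. Collect the fluid as the volunteer stands up.
5. Freeze it in liquid nitrogen and store it at −80 °C.
6. Measure total protein. Load 1.82 µg per western lane, and dilute to 2.5 µg/mL total protein for the ELISA. Sponge fluid at that dilution can fall below the lowest standard.
7. Divide the LCN15 concentration by the total protein concentration of the same diluted sample.

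Report only the ratio, because the saline dilutes the mucus by an unknown amount. The division cancels that dilution, although protein from other sources still affects the result. If the spray made plasma protein leak into the nose, for example, the ratio could fall with no change in the glands.

Expect a wide spread of baselines and an occasional blank lane. Healthy people differ a great deal, so a low value is no reason to assume that the posture was wrong.

The advantage of lavage has not been shown in inflamed or blocked noses, so a later trial in rhinitis patients would need both methods compared in three or four of them first. For these 24 healthy volunteers, release the endoscopy slots and use lavage at baseline and at every follow-up.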